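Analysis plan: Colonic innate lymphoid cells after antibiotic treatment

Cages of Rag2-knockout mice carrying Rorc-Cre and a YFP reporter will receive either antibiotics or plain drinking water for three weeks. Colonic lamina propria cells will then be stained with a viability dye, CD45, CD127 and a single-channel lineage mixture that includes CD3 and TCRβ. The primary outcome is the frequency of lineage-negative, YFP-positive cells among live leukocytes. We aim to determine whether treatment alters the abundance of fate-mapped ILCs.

All animals lack RAG2 and therefore have no mature T cells, which settles how the primary gate can be interpreted. In T cell-sufficient Rorc reporter strains, labelled αβ T cells with reduced surface CD3 and TCRβ can escape exclusion and inflate ILC estimates roughly twofold to fivefold. Work in those strains calls for removing CD5-positive events, preferably using a dedicated channel. That source of error is absent from both of our arms, so the existing panel will be used without CD5.

We will gate sequentially on singlets, viable cells, CD45-positive cells, lineage-negative cells and YFP-positive cells, applying the same criteria to both arms while blinded to treatment. The resulting frequency will be reported directly, with no adjustment. Groups will be compared with cage accounted for, because treatment is assigned by cage, and the difference will be given with its confidence interval.

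Representative plots will accompany the results. Because YFP records past as well as present RORγt expression, the outcome will be named fate-mapped ILCs, with no claim about current ILC3 identity.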